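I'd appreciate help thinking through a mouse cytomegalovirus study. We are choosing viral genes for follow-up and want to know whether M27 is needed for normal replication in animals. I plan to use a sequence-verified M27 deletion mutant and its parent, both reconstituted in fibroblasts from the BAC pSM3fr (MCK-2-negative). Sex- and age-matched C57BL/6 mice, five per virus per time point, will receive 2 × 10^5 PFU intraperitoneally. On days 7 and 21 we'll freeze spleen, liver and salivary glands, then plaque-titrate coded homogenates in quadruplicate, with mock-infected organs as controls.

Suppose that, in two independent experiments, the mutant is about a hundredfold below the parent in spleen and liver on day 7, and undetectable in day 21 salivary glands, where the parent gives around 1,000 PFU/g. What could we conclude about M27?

The step I'd look at hardest is plating the homogenate, because it carries tissue interferon onto your indicator cells along with the virus. M27 counters interferon signalling through STAT2, so carryover could suppress mutant plaques selectively, and mock organs wouldn't reveal that. However, it would have to hide about 99% of plaques in diluted samples taken well after the early interferon peak, which is unlikely. Counts that scale with dilution would confirm this. Freezing and grinding also cost infectivity, but should affect both viruses similarly.

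The backbone matters mainly in the salivary glands. MCK-2 deficiency lowers titres there, and 1,000 PFU/g may be only a little above your detection limit. An undetectable mutant could therefore represent a modest reduction or a very large one. Both viruses share the defect, though, so it doesn't explain the hundredfold gap in spleen and liver.

You could conclude that M27 is needed for normal replication in C57BL/6 mice on this viral background, and that it merits follow-up. Report the gland result as below the stated detection limit, without claiming a specific role in gland tropism. A revertant would formalise the attribution to M27 during that follow-up.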